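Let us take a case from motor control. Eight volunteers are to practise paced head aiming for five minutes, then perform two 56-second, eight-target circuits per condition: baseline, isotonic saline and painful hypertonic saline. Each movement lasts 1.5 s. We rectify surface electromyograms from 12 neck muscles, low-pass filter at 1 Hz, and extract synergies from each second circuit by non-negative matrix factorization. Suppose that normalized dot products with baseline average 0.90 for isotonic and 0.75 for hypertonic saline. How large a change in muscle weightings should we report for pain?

Your isotonic comparison tells you how much similarity is lost without substantial pain, so it is the reference to use.

One circuit could give unstable synergies, since 56 seconds filtered at 1 Hz provides only roughly a hundred independent samples per muscle. However, the isotonic estimate uses the same duration, filter and factorization, so its 0.90 already includes that noise, ordinary variation between repetitions and the injection itself. To explain 0.75, those sources would have to produce two and a half times as much dissimilarity during pain. Pain may add some variability, but that much is unlikely with paced movements covering the same eight targets.

Continued learning could also shift the weightings if hypertonic saline comes last. After five minutes of practice on a simple task, and with each first circuit discarded, any further drift should be small beside this gap.

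I would report that pain reduced similarity to baseline by 0.15 relative to the isotonic control, from 0.90 to 0.75, with an interval from the eight paired differences. That supports a change in muscle weightings. Keep it in dot-product units, because it does not mean that the weights changed by 15%, and the full 0.25 drop from unity would include ordinary variation.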